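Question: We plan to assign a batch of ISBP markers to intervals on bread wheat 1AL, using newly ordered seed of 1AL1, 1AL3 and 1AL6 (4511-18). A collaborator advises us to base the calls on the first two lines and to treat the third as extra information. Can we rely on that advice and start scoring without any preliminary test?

Answer: The advice works, but verify your seed first. Although listed at 0.56, 1AL6 keeps some markers lying beyond the 1AL3 break at 0.61, so its bands cannot establish a proximal location. Whether every seed lot behaves alike is unsettled. Run about ten mapped 1AL-specific markers, mostly distal, on all three lines, with euploid, 1AL-lacking and DNA quality controls. Losses should nest in breakpoint order. A marker missing from 1AL3 but present in 1AL6 breaks that order, without identifying the faulty line. Once 1AL1 and 1AL3 agree with the map, bin with those two.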